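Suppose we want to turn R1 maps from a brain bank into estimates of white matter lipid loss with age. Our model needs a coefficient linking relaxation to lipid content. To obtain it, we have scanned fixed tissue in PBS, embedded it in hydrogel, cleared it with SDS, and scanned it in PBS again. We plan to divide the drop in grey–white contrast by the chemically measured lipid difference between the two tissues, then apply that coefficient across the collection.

Before fitting anything, shrink the cleared tissue back in 47.5% 2,2′-thiodiethanol, or TDE, and scan it again unstained. Wait until its rates and volume level off, and confirm that grey and white matter have regained roughly their starting volumes.

Why does this matter? Clearing can enlarge tissue as much as threefold, watering down everything left behind. Under simple dilution, a surviving 30% of the contrast would appear as 10%. Your coefficient would be too large, and you would infer too little lipid loss from any given R1 decline throughout the collection.

Call the white-minus-grey rate difference C. Work out C(baseline) − C(after) for PBS and for TDE, divide each by the lipid difference, and carry both coefficients through your ageing analysis.

Treat both as provisional. Contrast can partly return in TDE, but the evidence is sparse, and the solvent itself affects the measurement. Examine a vial of medium and the echo decays, and test adjacent tissue for iron removal and lingering lipid. Then see whether your conclusion survives both calibrations.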